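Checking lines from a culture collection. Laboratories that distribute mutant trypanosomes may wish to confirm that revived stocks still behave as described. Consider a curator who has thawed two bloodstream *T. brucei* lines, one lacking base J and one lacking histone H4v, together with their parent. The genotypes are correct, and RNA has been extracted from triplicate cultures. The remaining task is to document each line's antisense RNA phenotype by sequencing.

Antisense reads come only from molecules that survive library preparation. Removing rRNA retains roughly 10 to 100 times more baseline antisense than selecting poly(A) tails. It shows the widespread increase of H4v loss, but its background probably buries the termination-site peaks of J loss. Poly(A) selection shows those peaks and barely registers the H4v effect. Either protocol alone could therefore fail a sound stock. The curator should prepare both stranded libraries from every sample, scale to total mapped reads, and compare each mutant with its parent within each library type.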